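Microsome incubations are meant to show how fast liver enzymes metabolise a drug, often by following its disappearance. I read that greasy drugs also vanish without metabolism, by amounts that differ inexplicably between preparations. Each preparation therefore needs its own control. More generally, an unwanted share of a total needn't be constant.

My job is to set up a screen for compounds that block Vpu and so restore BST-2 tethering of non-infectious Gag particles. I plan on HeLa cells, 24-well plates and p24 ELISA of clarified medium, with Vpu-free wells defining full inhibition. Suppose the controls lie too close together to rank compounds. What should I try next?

I'd be reading another mixed total, whose extra component could swamp the smaller value. The resemblance is only one of pattern: particles match metabolism, and free p24 matches the other losses. Free antigen probably dominates tethered samples, which would narrow the fold difference between my controls.

Before changing cells, I'll fractionate. A 5–8-fold window in medium can be roughly 20–40-fold in pellets, so mine is probably a lower bound. Since other groups' findings are inconsistent, I'll spin both controls at 23,000 g for three hours and check that pellet plus supernatant equals input. If the Vpu-free control has the smaller pelletable share, I'll rank compounds on pellets.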